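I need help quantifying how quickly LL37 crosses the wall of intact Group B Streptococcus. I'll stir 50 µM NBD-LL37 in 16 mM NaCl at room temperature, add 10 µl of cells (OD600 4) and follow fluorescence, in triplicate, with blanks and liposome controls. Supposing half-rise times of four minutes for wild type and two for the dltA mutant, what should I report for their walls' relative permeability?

Inverting the half-times gives a twofold difference, but that measures permeability only if wall crossing limits the signal and everything else is comparable. NBD brightens in a hydrophobic environment, so your trace combines wall binding, passage, membrane insertion and changes in peptide aggregation.

Two things matter here. Losing dltA removes D-alanine from teichoic acids and makes the wall more negative. At only 16 mM NaCl, this can substantially change how much cationic LL37 it captures, altering the kinetics even with unchanged porosity. Also, 50 µM LL37 is high enough to self-associate and probably damage membranes, so the more susceptible mutant could brighten sooner through faster disruption. Blanks and liposomes reproduce neither strain difference.

To isolate passage, titrate down to submicromolar peptide, check membrane integrity with SYTOX Green, measure bound peptide, and compare each strain with its protoplasts.

Report that the mutant's fluorescence rises about twice as fast under these conditions, with half-times of two versus four minutes. The walls' relative permeability cannot be determined from these data.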